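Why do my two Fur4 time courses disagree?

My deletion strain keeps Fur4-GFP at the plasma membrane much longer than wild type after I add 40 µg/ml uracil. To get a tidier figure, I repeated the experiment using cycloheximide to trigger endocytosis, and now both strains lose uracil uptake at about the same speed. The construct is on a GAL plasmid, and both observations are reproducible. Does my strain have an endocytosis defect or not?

Keep both results, because together they suggest increased recycling. Uracil allows internalized Fur4 to come back to the surface. Cycloheximide triggers internalization but blocks detectable return, so a mutant with poor multivesicular body sorting can look normal in it.

Plot percent initial uptake on a log axis for the drug-treated cultures. A shallower mutant slope would indicate slow internalization. Matching slopes argue against that, although a small defect could escape you.

Then look for return directly. Induce for about 90 minutes with galactose, shut off with glucose for 20, and starve for carbon for around 60, until the surface is dark. Restore glucose with and without 0.1 mg/ml cycloheximide. At roughly 3, 10, 30 and 60 minutes, image and measure uptake relative to the pre-starvation level. Recycling should appear only without the drug. Include vps37Δ as the positive control, since the block is established in that background and needs checking in yours.

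Since you used different triggers, also check that surface Fur4 is ubiquitinated normally and that your deletion doesn't worsen an ESCRT mutant's 5-fluorouracil sensitivity.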